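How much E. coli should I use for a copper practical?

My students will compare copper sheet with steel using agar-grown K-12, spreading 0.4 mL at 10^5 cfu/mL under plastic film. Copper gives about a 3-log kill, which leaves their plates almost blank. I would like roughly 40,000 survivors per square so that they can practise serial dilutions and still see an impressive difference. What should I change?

Best answer: Use 10^8 cfu/mL. Survivors equal density × volume × 10^(−R), where R is the log reduction, so that gives 40,000. You might expect the extra cells to soak up the copper and spoil the demonstration, but on the metal, R tends to stay roughly constant from 10^5 to 10^9 cfu/mL.

Above all, keep your exposure time and keep growing on agar, because broth-grown cells are harder to kill. The density evidence is thin and labs report mixed results, so rehearse with low, middle and high densities side by side.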